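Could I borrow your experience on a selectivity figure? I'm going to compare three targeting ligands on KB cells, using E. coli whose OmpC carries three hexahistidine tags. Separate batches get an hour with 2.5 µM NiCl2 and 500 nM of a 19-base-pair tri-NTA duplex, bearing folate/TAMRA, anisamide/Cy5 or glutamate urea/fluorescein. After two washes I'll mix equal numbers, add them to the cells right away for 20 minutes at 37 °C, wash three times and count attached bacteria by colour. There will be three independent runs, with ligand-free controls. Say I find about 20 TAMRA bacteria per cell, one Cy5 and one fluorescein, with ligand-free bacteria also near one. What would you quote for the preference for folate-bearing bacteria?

I'll follow the duplex, since its colour is what identifies each bacterium. It binds the His tags through nickel, and the unbound excess leaves in the two washes. After pooling, could it come off and land on another batch? Tri-NTA binds with roughly nanomolar affinity and dissociates slowly, and a released duplex has many neighbouring tags to rebind before it escapes. The 19 base pairs should also hold at 37 °C in physiological salt. Exchange would have to replace a substantial part of a bacterium's coat to change its assigned colour, which is unlikely in 20 minutes. Transfer of a little folate might make the other batches stickier, but they bind no better than the ligand-free controls, so I see no sign of that.

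Next the bacteria meet the cells, and three washes remove the weakly attached ones. That is part of what the assay measures, and all three batches experience it in the same well. Could some retained bacteria then go uncounted? Fluorescein bleaches and dims in acidic compartments, and the three dyes differ in brightness. But I'm counting objects, so brightness matters only if a bacterium falls below detection. Around 95% of the Cy5 and fluorescein bacteria would have to vanish to create this result from equal binding. That is implausible for well-coated bacteria, most of which will still be outside the cells after so short an incubation.

That leaves the arithmetic. Equal inputs give 20 to 1 against each alternative. Subtracting background would give 19 divided by approximately zero, which isn't a meaningful figure, so I'd keep the raw counts and show the control beside them.

I'd quote an approximately 20-fold preference for folate-bearing bacteria under these conditions, with the spread from your three runs. I'd add that anisamide and glutamate urea gave no detectable attachment above the ligand-free background, and describe the figure as a ratio of bacterial attachment rather than of ligand affinities.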